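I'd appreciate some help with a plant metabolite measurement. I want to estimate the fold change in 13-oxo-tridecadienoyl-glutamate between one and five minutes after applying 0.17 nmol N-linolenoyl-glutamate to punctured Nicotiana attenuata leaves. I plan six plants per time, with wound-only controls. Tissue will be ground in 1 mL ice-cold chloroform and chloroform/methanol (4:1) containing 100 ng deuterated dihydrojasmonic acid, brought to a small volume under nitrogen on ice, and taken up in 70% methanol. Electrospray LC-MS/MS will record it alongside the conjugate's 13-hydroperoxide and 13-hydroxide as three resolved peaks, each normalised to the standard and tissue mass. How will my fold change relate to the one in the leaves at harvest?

Let's follow one molecule of the conjugate. It lands in a puncture, meets lipoxygenase from broken cells, and becomes the 13-hydroperoxide, which can then be reduced to the hydroxide or cleaved to our aldehyde. Cutting the leaf doesn't stop this, so a thirty-second wait would matter for a one-minute sample. Grinding straight away in cold chloroform and methanol denatures the enzymes and keeps that overrun short.

Now suppose our molecule reaches the tube as hydroperoxide. Could it become aldehyde there? Heat and metal ions encourage cleavage, and a similar addition at both times would flatten our ratio. To turn a true fourfold rise into threefold, though, we would need extra aldehyde equal to half the real one-minute pool. Our molecule sits cold and dilute, then is concentrated under nitrogen on ice without being taken to dryness. Conversion on that scale is unlikely unless hydroperoxide vastly outnumbers aldehyde or the vials wait somewhere warm.

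Its harshest moment comes in the electrospray source, where it may well fragment. By then, however, it has passed through the column, so any aldehyde-like ion appears at the hydroperoxide's retention time, outside the peak we integrate. Our standard will extract and ionise differently from the aldehyde, but leaves harvested four minutes apart give nearly the same matrix, so that factor divides out.

We should therefore get a fold change that approximates the one in the leaves at harvest. We just need to quench promptly, keep the vials cold, and divide the mean normalised aldehyde signal at five minutes by that at one minute.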